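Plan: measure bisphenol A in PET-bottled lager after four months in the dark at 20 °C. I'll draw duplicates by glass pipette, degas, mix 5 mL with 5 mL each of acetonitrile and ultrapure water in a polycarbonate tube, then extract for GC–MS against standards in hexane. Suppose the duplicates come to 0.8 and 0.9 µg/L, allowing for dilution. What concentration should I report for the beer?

Let's turn the result into a mass first. At 0.85 µg/L, our 5 mL of beer would contain about 4 ng of BPA, so any source supplying a few nanograms could explain everything. PET is not made from BPA, although traces could come from ingredients, brewery equipment or closures.

Now we put the tube beside that. Polycarbonate is made from BPA and contains residual monomer, roughly 1 to 50 µg per gram. Our 15 mL wets roughly 40 cm², so the outermost micrometre amounts to about 5 mg of plastic holding 5 to 250 ng. We are exposing it to one-third acetonitrile, which promotes swelling and extracts BPA much better than water does. The transfer depends on contact time and the tube's history, but even a fraction of that thin layer could match our signal within ordinary handling times. Rinsing won't reliably exhaust the supply, because more lies underneath and hydrolysis can generate more.

We should also count the water and solvent. If each carried 0.01 µg/L, together they would add 0.1 ng, only a few percent of the result. They need checking, but the tube is the much likelier source.

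Would we notice? Both duplicates meet the same plastic, so they can agree while both are contaminated. The hexane standards bypass the preparation, revealing neither contamination nor extraction losses.

So we shouldn't report a beer concentration from these data. The 0.85 µg/L probably includes a substantial tube contribution and could be almost entirely that. We should repeat from fresh beer in baked glass with PTFE-lined caps, using full procedural blanks, spiked beer and isotope-labelled BPA added at the start. Running 5% ethanol through the procedure in both tube types would test the source. We then report the result from glass, or that it is below the quantification limit established with those blanks.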